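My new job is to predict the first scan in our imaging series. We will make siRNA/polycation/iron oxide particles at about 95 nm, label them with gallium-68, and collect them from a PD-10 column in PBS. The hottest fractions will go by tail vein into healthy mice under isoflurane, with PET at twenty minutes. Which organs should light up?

I want to reason from diameter, but that diameter describes the particles before purification, and only charge holds them together. Such material can come out of a cleanup coarser than it went in. Probably the resin encourages sticking while salt weakens the repulsion that would prevent it.

Here, desalting into PBS can add a micron-scale population. So I expect a bright liver, possibly with extra lung signal from trapped aggregates, which we might wrongly attribute to 95 nm particles. I can't put a number on that excess. Even light scattering wouldn't directly give the aggregated mass, since it overweights large objects.

As the column can create these aggregates, I'll add a sterile 0.22 µm PVDF filtration after pooling, and budget for about 80% recovery. A practice run with stable gallium should show one population and a polydispersity index below about 0.3. I would then predict strong liver and little lung uptake, though the animal evidence is thin. On scan day, I'll measure activity and particle concentration in the filtrate and use those to calculate each injection.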